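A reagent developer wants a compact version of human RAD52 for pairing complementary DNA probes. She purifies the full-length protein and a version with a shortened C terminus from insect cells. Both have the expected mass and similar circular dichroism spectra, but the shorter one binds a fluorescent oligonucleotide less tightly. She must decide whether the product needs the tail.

Check both batches for open and closed rings, and compare matching forms before deciding.

**1. Why are her quality checks insufficient?**

Open rings, with ten or fewer subunits, match closed rings, with eleven, by SDS-PAGE, intact mass and circular dichroism. Yet closed rings can bind ssDNA roughly tenfold more weakly and lack stimulation by RPA. C-terminal deletions can enrich them, weakening a batch whose open rings work normally.

**2. How does she get a fair comparison?**

She runs each batch on Resource S in 25 mM HEPES pH 7.0 with reductant, using 0.2–0.6 M NaCl. Open rings elute first, but deletions alter charge, so she confirms the peaks with electron microscopy class averages. She gel-filters each pool separately and repeats the binding assay, open against open, at equal ring concentrations.

**3. What can she conclude?**

A gap that vanishes suggests that the tail controls ring opening, while one that remains suggests an additional role. Findings vary between labs, and some preparations contain only closed rings, so she must check her own material.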